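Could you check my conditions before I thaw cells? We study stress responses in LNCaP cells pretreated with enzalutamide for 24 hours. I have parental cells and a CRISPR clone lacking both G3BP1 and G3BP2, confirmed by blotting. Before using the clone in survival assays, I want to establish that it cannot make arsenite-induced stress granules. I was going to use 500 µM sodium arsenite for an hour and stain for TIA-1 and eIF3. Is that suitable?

Yes, run it as written. Strong arsenite becomes a problem when you are testing a supporting factor, such as the androgen receptor under enzalutamide, whose knockdown merely slows assembly under mild stress. Your clone lacks G3BP1 and G3BP2, which together are essential nucleators of arsenite-induced granules. Heavy arsenite stress does not bypass that requirement, and failure under a strong stimulus is just the evidence you need.

Plate parental and knockout cells at similar density and give both the same enzalutamide pretreatment. Add 500 µM arsenite for 60 minutes, leaving matched wells of each without it. Fix, stain for your two markers, and acquire every image with the same settings. Both markers are good choices because they remain present in the knockout.

Score coded images for the fraction of cells with cytoplasmic foci containing both proteins, and repeat on independent days. Most parental cells should be positive, while the clone should remain near background. If some knockout cells do form granules, stain for residual G3BP to see whether the population is mixed.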